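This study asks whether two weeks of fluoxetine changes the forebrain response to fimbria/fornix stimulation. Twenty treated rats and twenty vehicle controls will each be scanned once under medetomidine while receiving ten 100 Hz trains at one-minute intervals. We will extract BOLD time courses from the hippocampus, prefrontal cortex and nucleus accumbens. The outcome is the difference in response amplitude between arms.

Identical stimulation leaves the first hippocampal response elevated in only about half of rats, probably through afterdischarges, and these animals also respond differently to much later trains. Pooled means would therefore partly reflect each arm's mixture, even with train one omitted. Before averaging, a blinded analyst will classify sessions as prolonged or brief, cutting between clusters in first-response recovery time, if present. That label will cover every region. We will compare arms within class, using each rat's mean over trains five to ten. Because fluoxetine could shift class membership, we will also report counts and the all-animal comparison.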